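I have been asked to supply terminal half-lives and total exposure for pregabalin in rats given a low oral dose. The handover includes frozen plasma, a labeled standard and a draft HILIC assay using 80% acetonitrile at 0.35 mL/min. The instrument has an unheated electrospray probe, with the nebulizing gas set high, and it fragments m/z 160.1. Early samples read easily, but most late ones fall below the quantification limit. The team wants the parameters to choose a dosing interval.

The half-life depends on the very samples I cannot measure. Fitting only early points could mistake distribution for elimination and distort the extrapolated exposure. I need a lower limit before I fit anything.

Is the assay watching the right ion? With this probe and eluent, much of the pregabalin could be arriving as [M+ACN+H]⁺ at about 201.2. Strong nebulization and fast LC flow can drain [M+H]⁺ into that adduct, even while extra gas increases the total signal. The existing traces cannot tell me, because they exclude the heavier precursor.

I will first run full scans of a standard on the column under the draft conditions, since flow injection could flatter 160.1. Next I will step through nebulizer settings and pump flows, logging both absolute intensities. I will also try strong drying gas and a hot desolvation line, though I cannot count on stripping the adduct. A much wetter eluent would ruin retention.

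If 201.2 stays on top, it becomes my precursor. A severalfold lower limit is plausible and could recover the late samples. Were I tied to 160.1, I would reduce both flows instead.

From the adduct's product spectrum I need a quantifier and a qualifier arising from pregabalin's skeleton, as acetonitrile loss alone is less selective. I will follow the labeled standard's adduct, use area ratios to absorb variation in its formation, and freeze the source settings.

I am borrowing from narrow evidence on another amine, so plasma performance decides which precursor stays. Early samples let me compare concentrations from both ions, alongside calibration slopes and matrix factors. I also need calibrators reaching the late concentrations, with replicate controls at the bottom showing accuracy within ±20% and a CV of 20% or less.

Then I can reassay, fit log concentration against time over the terminal phase, and report half-life and exposure. If the tail remains unmeasurable, I will say that the half-life is undetermined.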